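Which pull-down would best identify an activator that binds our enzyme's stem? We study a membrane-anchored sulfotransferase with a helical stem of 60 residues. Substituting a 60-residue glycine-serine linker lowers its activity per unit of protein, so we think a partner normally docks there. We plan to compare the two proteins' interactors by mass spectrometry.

Check that activity needs the stem sequence before hunting for an activator. Sixty flexible residues can reach over twice as far as sixty helical ones, and an overlong linker can itself reduce activity. Compare linkers of about 4, 33 and 60 residues with wild type in knockout cells, measuring cellular product and activity per unit of enzyme. The intermediate is your leading candidate, though no universal optimum is known. Judge from whichever performs best. Any full rescue removes your evidence for a required stem-binding activator. If none rescues, try lengths near the best before booking the spectrometer.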